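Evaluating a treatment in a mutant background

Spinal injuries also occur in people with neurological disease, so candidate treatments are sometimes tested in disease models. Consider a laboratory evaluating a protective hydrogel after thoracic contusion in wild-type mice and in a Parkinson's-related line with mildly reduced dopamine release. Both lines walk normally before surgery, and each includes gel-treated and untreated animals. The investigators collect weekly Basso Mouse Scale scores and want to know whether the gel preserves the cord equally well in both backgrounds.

Preserved tissue improves walking only if it is adequately driven. A dopamine weakness that an intact mouse compensates for may limit stepping after injury, making an effective gel appear useless in the mutant. Normal baselines and activity do not exclude this possibility.

The remedy is to stimulate the receptors directly. At one and two weeks, score every group, administer the D1/D5 agonist SKF-81297 or randomly allocated vehicle intraperitoneally, and repeat the blinded scoring after 15 minutes. The starting dose is 1 mg/kg. Because the approach rests on limited evidence from α-synuclein knockouts, pilot 0.1 to 2 mg/kg in another line.

Define the response as the later score minus the earlier one, and test the genotype-by-drug interaction within each gel condition. Measure 10 minutes of movement with and without agonist as well. A short-lived, mutant-specific response without increased activity suggests that usable circuits remain. Failure to respond could reflect damage, dosing or another transmitter deficit.

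Only drug-free scores describe recovery. Whether the gel protects tissue is decided separately, by comparing axon and neuron counts between treated and untreated animals of each line.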